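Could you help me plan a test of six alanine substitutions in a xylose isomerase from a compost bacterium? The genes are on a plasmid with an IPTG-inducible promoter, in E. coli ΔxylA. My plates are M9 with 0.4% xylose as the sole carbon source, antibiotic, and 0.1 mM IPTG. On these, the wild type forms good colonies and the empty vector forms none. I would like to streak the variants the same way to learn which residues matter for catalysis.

Your induced plates are suitable. Induction hides catalytic defects when cells need only traces of a product, as with biotin, because a large amount of a barely active enzyme can supply enough. Your cells must get all their carbon and energy from xylose, so growth demands heavy flux through the isomerase. A trace of activity will not build a normal colony, and withholding IPTG might simply starve the wild type.

1. Pour your usual xylose plates with antibiotic and 0.1 mM IPTG. Pour a second set with glycerol replacing xylose, keeping the IPTG, to check that each strain is viable while making its protein.
2. Grow two or three sequence-verified transformants of each variant, along with the wild type and empty vector. Wash them in M9 salts to remove carried-over nutrients and adjust them to the same density.
3. Streak every strain on both media and incubate the plates together at your usual temperature.
4. Score when the wild type has good colonies on xylose and the empty vector still has none.
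5. Treat a variant that grows on glycerol but fails on xylose as a catalytic candidate. One that matches the wild type retains substantial activity, so the substituted residue is probably not essential. Record small colonies as a partial defect. Failure on both media tells you nothing about catalysis.
6. Check that each candidate is present in the soluble fraction at about the wild-type level, since an unstable protein also fails to support growth.
7. Purify the candidates and compare their initial rates with the wild type's over several enzyme concentrations.

A stable, folded variant with little activity identifies a residue important to the reaction. Growth alone will not tell you whether it acts in the chemistry itself or in binding the substrate or metal.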